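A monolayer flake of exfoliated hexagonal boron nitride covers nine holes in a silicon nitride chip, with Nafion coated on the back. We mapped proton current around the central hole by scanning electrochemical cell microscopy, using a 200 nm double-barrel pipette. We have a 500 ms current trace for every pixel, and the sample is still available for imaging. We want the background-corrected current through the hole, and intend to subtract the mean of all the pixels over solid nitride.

Before choosing background pixels, trace every wrinkle that leads to a hole and keep it out of the blank. The reason follows from how a pixel acquires its current.

A proton must cross the crystal and then reach the Nafion. Treating these stages roughly as resistances in series gives

I ≈ b + V/(Rcross + Rpath),

where b is the background and V the driving voltage. Over a hole, Rpath is small. Where the crystal lies flat on nitride, Rpath is effectively infinite, leaving only the noise floor of around 10 fA. A wrinkle, however, leaves a cavity. If this reaches a hole, Rpath can become finite, probably because of trapped water, and real current flows over intact nitride.

If a fraction f of supported pixels carries an extra current w, their overall mean is b + fw. Subtracting that mean therefore overcorrects by fw. To obtain b itself:

1. Confirm the local layer count, since thick regions block the crossing.
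2. Record atomic force microscopy height and adhesion maps of the coated sample, because coating creates wrinkles. Look for ridges a few nanometres high and tens of nanometres wide. Include the outer holes, which could also feed them.
3. Average the last 100 ms of each trace, and use the current between the barrels to confirm that active and inactive pixels wet alike.
4. Overlay current on morphology. A meniscus-wide line following a wrinkle to a hole supports channel transport. Investigate unconnected activity as leakage or damage.
5. Histogram log current separately for flat support, supported wrinkles, and wrinkled, rim and featureless areas over the hole.
6. Take b from flat support away from wrinkles and rims, and subtract it.

Check that bare Nafion gives far more current and thick boron nitride gives none. Evidence for these channels is sparse, and their range and typical current are unknown, so let your overlay show whether any of yours conduct.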